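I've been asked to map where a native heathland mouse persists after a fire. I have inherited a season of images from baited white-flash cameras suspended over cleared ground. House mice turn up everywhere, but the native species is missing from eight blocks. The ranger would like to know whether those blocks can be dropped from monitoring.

I'll keep all eight until I know this mouse's detection rate with these cameras in occupied, similarly burnt heath. House mice may flock to stations that my animal rarely visits, so their pictures can't settle it.

Dividing independent target events there by working camera-nights gives me p. Each block's n nights then earn P = 1 − (1 − p)^n, the chance of detecting residents. Wherever that is low, I'll map "unresolved". Since other teams' findings vary, I'll test box traps against cameras on occupied ground before choosing how to resurvey.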